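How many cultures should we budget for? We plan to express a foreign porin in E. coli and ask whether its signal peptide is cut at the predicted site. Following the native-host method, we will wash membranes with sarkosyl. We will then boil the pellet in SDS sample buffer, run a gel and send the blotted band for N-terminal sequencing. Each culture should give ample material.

Borrowing a pretreatment from another host raises a fair question, since early handling can alter later solubility. For unknown reasons, sarkosyl can leave a porin in E. coli membranes resistant to mild detergents that would otherwise extract it, which is easily mistaken for misfolding.

That only matters if you need a mild extraction or interpret its failure. You are boiling the whole pellet in SDS and reading a sequence. Your porin may well become harder to extract in folded form, but that cannot move the cleavage site.

Keep the sarkosyl wash, with no additional extraction trial. Two independent cultures are a reasonable budget, one for the identification and one to confirm it. Transfer each band to PVDF and request enough residues to place the start unambiguously.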